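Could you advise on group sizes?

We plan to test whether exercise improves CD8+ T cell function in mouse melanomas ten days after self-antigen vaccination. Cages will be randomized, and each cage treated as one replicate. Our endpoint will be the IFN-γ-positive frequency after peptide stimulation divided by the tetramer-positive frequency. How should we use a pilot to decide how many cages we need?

Shared housing is the usual statistical worry, but you have handled it by making the cage your unit.

Before estimating variance, notice that your endpoint divides by a count whose visibility may depend on the cells' condition. Altered cells can lose their distinguishing signal, and replication only makes the resulting bias more precise. Some blood analyzers undercount isolated neutrophils this way, because handling releases the enzyme that identifies them. More tubes won't bring it back.

For you, the fragile signal is tetramer binding, which can fail in these tumors, probably because receptors are sparse or of low affinity. The ratio will tend to run high. If exercise restored staining, the ratio could even fall, and you would have powered a study to call a benefit harmful.

So don't size the experiment on that fraction. Tetramer can find fewer cells here than IFN-γ staining, since strong peptide triggers even impaired ones, and no standard correction exists. In the pilot, run five-hour stimulations at 1 µg/mL and tenfold dilutions, confirm a plateau, and normalize to the top dose. Choose an intermediate-dose response as your primary endpoint, and calculate numbers from its variation between cages. Make IFN-γ intensity and CD107a exposure among responders secondary endpoints, and report the two frequencies separately.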